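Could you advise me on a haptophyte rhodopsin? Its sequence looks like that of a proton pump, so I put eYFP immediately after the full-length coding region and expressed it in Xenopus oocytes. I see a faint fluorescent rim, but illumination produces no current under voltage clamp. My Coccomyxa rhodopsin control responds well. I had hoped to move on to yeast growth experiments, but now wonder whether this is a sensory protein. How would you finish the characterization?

Treat its function as undetermined for now. Directly attached eYFP can shut down a good pump even when the rim fluoresces, and so can a small epitope. Poor surface delivery can also hide activity, so removing the tag may not be enough. The first two steps matter most.

1. Make an untagged clone that ends at the natural C terminus.
2. Make a redesigned fusion. Start with residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then the first ten residues of Coccomyxa rhodopsin, then your protein with any predicted N-terminal targeting peptide removed. Follow it with the Kir2.1 Golgi trafficking signal, eYFP and finally the Kir2.1 endoplasmic reticulum export signal. A matching version without the leader will help you interpret the outcome.
3. Inject these, your original and your control into separate oocytes from the same batch, at about 30 ng of cRNA each. Keep them at 16°C in 1 µM all-trans-retinal for two to three days.
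4. Image the surface and record light responses from −120 to +30 mV. Current that appears when only eYFP is removed points to the tag. If the leader raises both rim fluorescence and current, delivery was probably limiting.
5. Once you have current, replace sodium with N-methyl-D-glucamine and chloride with aspartate. Proton current should persist. Across roughly pH 5.6–8.8, it should remain outward while shrinking in acidic baths and at negative voltages.
6. If it reverses, suspect a channel and resequence. A single substitution at the conserved helix III arginine can make a pump conduct protons passively.
7. If nothing responds, try an independent assay with untagged protein.

For the yeast work, use the untagged gene unless a tagged version has proved active. The redesign is only a starting point, since it derives from essentially one protein, and whether the inserted signal helps through spacing, trafficking or both is unknown.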